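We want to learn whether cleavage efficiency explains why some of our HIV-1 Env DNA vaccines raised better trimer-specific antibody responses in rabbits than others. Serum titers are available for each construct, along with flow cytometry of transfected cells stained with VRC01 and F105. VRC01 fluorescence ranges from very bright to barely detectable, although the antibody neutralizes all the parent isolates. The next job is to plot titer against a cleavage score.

The plot depends on what that score measures. Write the fluorescence for antibody i as F(i) = M(i) + E × a(i), where M is mock fluorescence, E is surface Env and a is signal per Env.

After mock subtraction, VRC01/F105 becomes a(VRC01)/a(F105). This tracks cleavage only while VRC01 binds well. Shielding by the 197 glycan can bring both terms near zero, even for a cleaved Env that VRC01 neutralizes. Such constructs can land at the wrong end of your axis, hiding or creating a trend.

You need a denominator that survives this shielding. Stain with 2G12 and PGT121, choose one that binds as marker R, and calculate:

S(i) = [F(i) − M(i)] / [F(R) − M(R)] = a(i)/a(R).

Expression still cancels. Now read S(PGT151) separately from the scores for F105, b6 and 39F, using cleaved and uncleaved controls with the same R. Strong PGT151 with weak non-neutralizing binding indicates cleavage. Strong non-neutralizing binding indicates uncleaved or open Env, and binding neither is inconclusive.

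Verify the assignments by blotting immunoprecipitated plasma membrane Env for gp120 and gp160, then plot titers by group. The staining pattern itself has no established link to better immunization.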